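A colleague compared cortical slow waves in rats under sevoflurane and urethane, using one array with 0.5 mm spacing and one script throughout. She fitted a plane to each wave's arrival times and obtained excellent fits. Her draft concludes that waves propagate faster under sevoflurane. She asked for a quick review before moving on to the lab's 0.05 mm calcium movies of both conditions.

The conclusion needs those movies first. Widely spaced contacts average differently oriented arrival-time gradients, shrinking their magnitude and inflating its inverse, speed. An anesthetic with more intricate waves can therefore overtake the other on the very same array. Excellent fits offer no protection, because averaging also flattens the fronts. Check that the doses match, downsample the movies stepwise to 0.5 mm, redetect the waves each time, and plot speed against spacing for both anesthetics. Keep the claim if the order holds toward fine spacing. If the curves cross, report a scale-dependent ranking.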